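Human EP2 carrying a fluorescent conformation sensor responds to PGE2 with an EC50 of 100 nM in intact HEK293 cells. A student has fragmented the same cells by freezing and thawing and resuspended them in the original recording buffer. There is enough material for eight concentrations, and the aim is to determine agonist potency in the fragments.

Centring on 100 nM is customary, but it overlooks the affinity that prostanoid receptors often lose on fragmentation, despite matched buffer and an unamplified readout. If disruption multiplies the EC50 by s, a dose of x times the cellular EC50 gives occupancy x/(x + s). Plan for s between 10 and 30. With s = 30, x = 10 yields just 25%, whereas x = 1,000 yields 97%. Therefore, span 30 nM to 100 µM in half-logs, if soluble. Evidence across laboratories is mixed, so determine s yourself from parallel, saturated cell and fragment curves.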